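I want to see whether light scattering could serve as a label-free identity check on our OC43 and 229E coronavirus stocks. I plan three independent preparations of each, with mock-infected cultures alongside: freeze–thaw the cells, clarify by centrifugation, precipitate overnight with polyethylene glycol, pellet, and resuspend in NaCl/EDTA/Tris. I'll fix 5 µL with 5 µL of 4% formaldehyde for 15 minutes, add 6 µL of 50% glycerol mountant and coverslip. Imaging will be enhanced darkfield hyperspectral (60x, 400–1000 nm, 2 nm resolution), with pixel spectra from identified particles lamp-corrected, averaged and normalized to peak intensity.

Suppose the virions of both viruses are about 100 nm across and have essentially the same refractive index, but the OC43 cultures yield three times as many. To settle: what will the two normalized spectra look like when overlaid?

Let's start with one virion. At about 100 nm across, with modest refractive index contrast against the glycerol mixture, it is a weak scatterer with no visible absorption band or resonance. We expect its scattering to fall smoothly with wavelength, a little less steeply than the inverse fourth power. Size and refractive index set that curve, and we have made both the same for the two viruses.

Now we triple the yield. We see more spots, but each spot has the same spectrum, and we are averaging pixels from identified particles. Even if an occasional pixel contains two virions, it mainly gets brighter, and peak normalization removes brightness. Changing the shape through multiple scattering would take a turbid sample, which is very unlikely in this thin film.

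Could the preparation separate the curves? Freeze–thaw releases cell debris, and polyethylene glycol brings down vesicles and can leave virions clumped. Objects several hundred nanometres across are brighter and have flatter spectra, so they could tilt an average. To create a difference, though, they would have to contribute substantially more of the selected signal for one virus. Both stocks get the same treatment, resuspension dilutes the polymer that drives clumping, and we can exclude conspicuously bright or extended spots. A threefold yield difference alone gives us little reason to expect that imbalance. Dissolved polymer adds little signal, and the mocks will show how much debris passes for particles, although they cannot reveal virion clumping.

So when we overlay the normalized spectra, we should see essentially the same curve twice, highest near the blue end and falling smoothly toward 1000 nm, with more noise at the extremes where the lamp or detector is weak. The higher OC43 yield will show up as more particles per field. Under these assumptions, the spectra cannot tell us which stock is which, so we would use virus-specific RT-qPCR for identity.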